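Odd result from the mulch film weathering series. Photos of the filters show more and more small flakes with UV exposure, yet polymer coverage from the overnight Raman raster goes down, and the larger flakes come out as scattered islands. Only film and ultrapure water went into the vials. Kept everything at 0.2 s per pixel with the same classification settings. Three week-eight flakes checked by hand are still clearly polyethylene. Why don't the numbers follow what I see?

Most likely the raster is missing weathered polyethylene because its spectra no longer pass your classifier. Fast maps tend to lose weak edge pixels, so flakes shrink, split or vanish, and the loss can grow as the film breaks into smaller pieces. A hand check usually benefits from better focus and longer exposure. I wouldn't report the falling coverage as polymer loss.

Three things could be weakening the spectra further. Check them in this order:

1. Weathering has degraded the match. Oxidation products and aged additives can fluoresce, burying the bands in noise at 0.2 s, and fresh polyethylene becomes a poorer reference. Rejected pixels would show a raised background or weak but recognisable bands. Use longer exposures, baseline correction and your week-eight spectra as extra references. For strong fluorescence, try photobleaching or a 785 nm laser.

2. The flakes are out of focus. Aged film curls, and the stage can drift overnight. Here the whole signal is weak, but recovers on refocusing. Use focus tracking or an objective with lower numerical aperture.

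3. The laser is damaging them, particularly if the film is black. Look for pits in photos taken after mapping, and lower the power if you find any.

The quickest test uses data you already have. Overlay a week-eight map on its photo and inspect the raw spectra at the rims and in the gaps between islands, looking for the bands near 1062, 1128, 1295 and 1440 cm⁻¹. If they are there, reprocessing may rescue the series. Then remap one flake at 0.2 s and 2 s, refocused first. Recovery at 0.2 s implicates focus, while recovery only at 2 s implicates noise. Check your step size too, since flakes smaller than it can be missed entirely.

Apply any revised classification to every time point, and confirm that it finds nothing on a blank. Edge loss varies between setups and may be small on yours, so divide mapped area by photographed area for confirmed flakes, early and late in the series. If the maps fall short or stay patchy, take counts and areas from the photos, checking the outlines against a few hand-marked images, and confirm 30 to 50 random flakes per filter with spectra of about 20 s near their centres. With only film and water in the vials, that is probably the better method anyway, provided the flakes aren't touching.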